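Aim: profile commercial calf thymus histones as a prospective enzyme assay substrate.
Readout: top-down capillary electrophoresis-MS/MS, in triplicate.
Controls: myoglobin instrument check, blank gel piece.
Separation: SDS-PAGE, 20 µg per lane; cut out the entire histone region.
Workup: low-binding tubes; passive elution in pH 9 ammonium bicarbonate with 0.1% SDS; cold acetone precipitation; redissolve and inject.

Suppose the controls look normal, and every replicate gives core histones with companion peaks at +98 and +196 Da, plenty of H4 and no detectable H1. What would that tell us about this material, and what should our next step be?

Before reaching the capillary, each histone is coated in SDS, run into a gel, left to diffuse out at pH 9, and then held in acetone with some of that alkaline buffer still present. The spectrum describes whatever survives that journey.

What could add 98 Da twice? Phosphorylation adds 80 and acetylation 42, so neither fits a repeating step across the core histones. Acetone, however, can condense under basic conditions to mesityl oxide, which can add to protein nucleophiles for a gain of 98.07 Da. Lysine-rich histones offer many targets. Alternatively, these very basic proteins can carry sulfuric or phosphoric acid adducts, each near 97.97 Da, picked up during the workup or left from the supplier's extraction. Nominal masses cannot distinguish these explanations. SDS itself would add about 266 Da, so it is not the adduct.

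Where might H1 have gone? Cutting the entire histone region makes a missed band unlikely, and low-binding tubes reduce wall losses. But H1 must still leave the gel, precipitate and redissolve. It is larger than H4, exceptionally lysine-rich and unusually soluble, so it could stay behind in the gel or leave with the supernatant. Abundant H4 says little about its recovery. The product might also simply contain little H1.

Do the controls help? Myoglobin shows that the instrument works, but never meets the gel or acetone. The blank contains no protein to modify or lose. Triplicates would faithfully repeat either artefact.

These results would therefore establish that core histones are present, without showing that the purchased material is modified or lacks H1. I suspect the workup, especially for the companion peaks.

The next step is to dissolve some original stock in a volatile acidic buffer and run it directly by capillary electrophoresis-MS/MS, bypassing both gel and acetone. If the companions vanish or H1 appears, attribute that feature to preparation and use the direct profile. If either finding persists, provisionally assign it to the stock, and ask the supplier for desalted or H1-containing material as the assay requires.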